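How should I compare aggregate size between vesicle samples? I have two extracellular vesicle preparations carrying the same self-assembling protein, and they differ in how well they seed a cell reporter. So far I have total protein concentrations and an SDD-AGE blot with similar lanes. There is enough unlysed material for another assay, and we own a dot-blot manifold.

**Accepted answer:** The natural next move is a filter trap, but that favors large aggregates. Your agarose gel also resolves small oligomers badly and loses anything SDS-sensitive, so both assays could overlook the same difference.

Stabilize the assemblies before lysis instead:

1. Equalize the target protein in PBS. Its share of total vesicle protein can vary severalfold.
2. Combine 10 µL of vesicles with 5 µL of fresh 0.015% glutaraldehyde (0.005% final), and hold at 37°C for 15 minutes.
3. Stop with 1 µL of 1 M Tris-HCl, pH 8.
4. Only now add SDS. Denature, separate on 4–12% Bis-Tris, and blot the entire gel.
5. Divide each band's apparent mass by the monomer's to estimate subunit number, then compare lane distributions.

The essential control is vesicles bearing only the soluble protein, alongside their parent lysate. The lysate should remain monomeric, yet the vesicles may smear, so never equate smearing with aggregation.

Read sizes comparatively, because incomplete cross-linking understates them. Whether smaller oligomers seed better remains unproven, so check particle counts as well.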